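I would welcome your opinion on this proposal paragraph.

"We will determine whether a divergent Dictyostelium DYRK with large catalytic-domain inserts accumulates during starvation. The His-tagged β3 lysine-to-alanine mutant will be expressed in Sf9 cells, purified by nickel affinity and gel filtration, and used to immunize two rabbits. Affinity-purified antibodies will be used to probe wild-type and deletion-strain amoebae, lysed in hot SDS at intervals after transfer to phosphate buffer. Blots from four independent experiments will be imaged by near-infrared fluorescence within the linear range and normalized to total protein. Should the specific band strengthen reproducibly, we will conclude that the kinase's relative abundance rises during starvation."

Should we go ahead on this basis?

One question is whether a mutant immunogen can yield antibodies that report the wild-type protein faithfully. Replacing the β3 lysine normally cripples a kinase, although large inserts can make that residue difficult to assign, and a divergent enzyme might retain activity. This would matter if the mutant served as an inactive control. Here it serves only as an antigen, and a single substitution leaves nearly all epitopes intact whether or not catalysis is abolished.

An inactive DYRK would probably lack its usual activation-loop tyrosine phosphorylation and might fold somewhat differently. However, polyclonal antibodies generally recognize many sites, and the blotted protein is denatured, so a change in phosphorylation is unlikely to masquerade as a change in amount. Cross-reaction with other DYRKs or with unrelated proteins is possible, but the deletion strain sampled during starvation identifies the specific band. The inserts may even help by supplying distinctive epitopes.

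Sample handling could also mislead, since Dictyostelium is rich in proteases whose levels change during development. Direct lysis in hot SDS limits degradation and extracts most cellular compartments, making it unlikely that a shift in solubility would appear as accumulation. Starving amoebae also consume their own protein, so a stable kinase could become a larger share of the total without gaining copies per cell. The proposal claims only a rise in relative abundance, which is exactly what total-protein normalization measures. That normalization also avoids reliance on a developmentally regulated housekeeping protein, and imaging within the linear range supports quantitative comparison.

None of these concerns is likely to undermine the stated conclusion, so the work should go ahead as planned. Confidence is high that a reproducibly stronger band, absent from the deletion strain, would reflect a rise in the kinase's relative abundance during starvation.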